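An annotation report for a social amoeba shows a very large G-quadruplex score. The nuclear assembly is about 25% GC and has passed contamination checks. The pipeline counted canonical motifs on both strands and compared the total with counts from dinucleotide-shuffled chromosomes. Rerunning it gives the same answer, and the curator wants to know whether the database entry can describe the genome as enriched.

Retest with shuffling confined to 1-kb windows. Preserve dinucleotides in each, rejoin the windows in order, and scan about 1,000 such genomes identically. Claim enrichment only if the real count stands out, using p = (1 + shuffles reaching that count)/(1 + all shuffles).

G-rich patches produce many motifs by chance, and whole-chromosome shuffling dissolves them, inflating the score. An excess that now disappears is shared with neighboring sequence, though function remains possible. This window size comes from bacterial work, so check sensitivity at 200 bp, where real signal may also shrink.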